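Can the system that makes a molecule also change it? A protein made in red blood cell precursor lysate can pick up phosphates from the lysate's enzymes. In a later degradation assay, this head start helps it reach a protected form, so too little seems degradable. Active preparations can do more than we ask of them.

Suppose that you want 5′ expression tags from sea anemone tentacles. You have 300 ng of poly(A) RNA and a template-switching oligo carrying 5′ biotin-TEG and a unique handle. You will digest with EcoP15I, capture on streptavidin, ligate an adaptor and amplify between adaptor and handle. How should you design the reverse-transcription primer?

This plan also exposes several molecules to an active enzyme, which may turn the wrong one into a convincing product.

| Protein assay | Tag library |
|---|---|
| Lysate enzymes | Reverse transcriptase |
| Sites open to phosphorylation | The primer's free 5′ end |
| Unrequested phosphates | A possible second template switch, adding biotin and handle |
| Degradable fraction reads low | Genuine tags get fewer of the reads |

The second switch is an untested explanation, but plain primers can yield byproducts containing their own sequence. The remedies differ, too: phosphates can be stripped off afterwards, whereas these byproducts should be prevented.

Order the primer as 5′ biotin-TEG, an EcoP15I site and 20 T residues, and use about 1.2 µM of each oligo. Poly(A) ends will bind the beads, but without the handle they should not amplify exponentially. The evidence for suppression is thin, so pilot modified and plain primers on the same anemone RNA. The modified one should give fewer unfiltered reads containing primer sequence in either orientation.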